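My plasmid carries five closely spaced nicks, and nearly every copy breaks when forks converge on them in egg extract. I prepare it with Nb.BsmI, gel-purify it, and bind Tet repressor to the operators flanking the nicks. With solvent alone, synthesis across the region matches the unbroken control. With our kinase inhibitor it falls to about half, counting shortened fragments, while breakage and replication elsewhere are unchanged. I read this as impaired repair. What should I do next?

Your reading is sound. Clustered nicks risk a false negative when they are made by Cas9, which probably remains on the DNA and gets in the way of repair. Yours come from an endonuclease that you removed, and the solvent reaction completes synthesis, so keep all five sites.

With almost total collapse, half the control signal is what the intact daughters supply without repair. Go ahead with a dose series in independent extracts, add a later time point to distinguish delay from failure, and confirm specificity with a chemically unrelated inhibitor of the same kinase.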